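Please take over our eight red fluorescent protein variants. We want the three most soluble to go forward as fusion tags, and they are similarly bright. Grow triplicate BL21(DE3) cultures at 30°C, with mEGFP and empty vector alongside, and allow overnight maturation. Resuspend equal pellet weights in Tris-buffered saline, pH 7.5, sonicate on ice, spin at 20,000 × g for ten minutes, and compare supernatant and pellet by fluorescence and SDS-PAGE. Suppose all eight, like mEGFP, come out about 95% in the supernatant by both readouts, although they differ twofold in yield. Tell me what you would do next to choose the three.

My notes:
Eight results near 95% leave me nothing to rank, since a point or two is within the error of removing a supernatant. Before calling it a tie, I need to think about what actually ends up in that fraction.

Could sonication have hidden a pellet? It can disperse some loose material, but dense inclusion bodies should largely survive and sediment, while unbroken cells would bias the result towards insolubility. Could there be dark, misfolded protein that fluorescence misses? The gel would have shown it in the pellet, and the two readouts agree. Yield is a tempting tiebreaker, but a twofold spread could come from translation rate, plasmid copy number or degradation. It says little about how a tag will behave on somebody else's protein.

What I can't dismiss is the state of the protein that stayed up. Ten minutes at 20,000 × g leaves monomers, dimers, tetramers and small aggregates together in the supernatant. All can fluoresce, and boiling in SDS erases the differences between them. Red proteins mostly descend from tetramers, and engineered versions can keep sticky interfaces. A tetramer would match mEGFP perfectly in my assay and still cluster its fusion partner. So these eight could differ greatly in the property we need, although I have no evidence yet that they do.

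I'll run the cleared lysates over an analytical size-exclusion column in the same buffer, following red fluorescence, with mEGFP in its own channel as the monomer reference. That needs no purification and should take a day or two. Because weak association depends on concentration, I'll match the loads at the highest level all eight can reach and repeat at a tenfold dilution. I'll choose the three with the largest monomer fraction, least void material and smallest shift on dilution. I'm fairly confident this will expose any seriously sticky variant. If they still tie, I'll report them as equivalent and take the three best producers for convenience.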